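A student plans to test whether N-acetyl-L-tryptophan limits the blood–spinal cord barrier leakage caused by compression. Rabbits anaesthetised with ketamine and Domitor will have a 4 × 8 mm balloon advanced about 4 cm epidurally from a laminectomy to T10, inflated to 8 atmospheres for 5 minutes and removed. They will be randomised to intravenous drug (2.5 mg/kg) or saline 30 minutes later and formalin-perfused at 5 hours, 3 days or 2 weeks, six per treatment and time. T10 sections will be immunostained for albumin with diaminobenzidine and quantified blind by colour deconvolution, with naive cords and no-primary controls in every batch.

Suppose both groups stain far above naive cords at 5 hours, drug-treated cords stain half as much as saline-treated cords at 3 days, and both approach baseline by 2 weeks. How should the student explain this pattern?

Albumin is normally excluded from the cord, so staining reflects leakage accumulated before perfusion, less whatever has been cleared. Could the surgery have caused that leakage, given that the naive animals had none? The laminectomy is about 4 cm from the sampled tissue and the catheter stays outside the dura, so any contribution at T10 should be small beside five minutes of balloon compression. Both randomised groups also undergo the same procedure, so it cannot explain their difference.

At 5 hours, heavy staining in both groups fits immediate mechanical damage to vessels, with leakage starting before the drug was given. By 3 days, secondary inflammatory permeability matters more, and this is open to treatment. The drug is used as a putative blocker of substance P signalling, although staining cannot establish that mechanism. By 2 weeks, barrier repair and albumin clearance bring both groups towards baseline.

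The student should conclude that N-acetyl-L-tryptophan does not prevent the initial breach, but reduces the subsequent leakage or hastens its resolution, halving albumin staining at 3 days in a barrier that largely reseals by 2 weeks anyway.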